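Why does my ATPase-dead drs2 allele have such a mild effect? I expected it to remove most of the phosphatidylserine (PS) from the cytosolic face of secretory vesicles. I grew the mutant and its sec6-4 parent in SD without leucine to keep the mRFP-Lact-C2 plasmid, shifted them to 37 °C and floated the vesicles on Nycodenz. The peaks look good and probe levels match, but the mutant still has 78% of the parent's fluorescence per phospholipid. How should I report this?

The natural first move is to report a 22% loss, but that treats all the fluorescence as PS. Vesicles with no PS also give a Lact-C2 signal, and in SD it can be something like two-thirds of the parent's. Matching probe levels cannot cancel an added background.

Put your plasmid into sec6-4 cho1Δ cells, which make no PS. Grow all three strains side by side in your dropout medium plus 1 mM ethanolamine, and purify the vesicles identically. Express the mutant and cho1Δ readings as fractions of the parent's, calling them r and b. Relative exposure is then (r − b) / (1 − b). If b were 0.67, your 0.78 would mean that only a third remains.

Do measure b, because the two-thirds figure is poorly established and changes with the medium. Repeat the calculation for independent preparations and test the mutant against both controls. The formula assumes a shared background and a linear response above it. You will also need total vesicle PS before blaming flipping for the loss.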